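Excellent bead capture in water might seem to prove that a magnetic separator works well. But RNA-loaded beads clump in water, probably bridged by RNA, and clumps are easy to collect. In the salty detergent buffer used for real work, they remain single and are harder to catch.

Silica nanoparticles can mislead in the opposite order. They look separate in serum-free medium, then gather on cells into uncountable masses, probably for want of a protective protein coat. Even small spots can hold several.

In each case an apparent particle may be many, and dispersion under one condition doesn't establish dispersion under another.

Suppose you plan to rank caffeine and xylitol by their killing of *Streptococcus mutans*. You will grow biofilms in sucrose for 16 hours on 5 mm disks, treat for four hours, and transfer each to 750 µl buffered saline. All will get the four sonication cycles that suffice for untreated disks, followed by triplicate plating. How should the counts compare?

The untreated disk is the test condition, like the water or the cell-free medium, while treated disks are the real job. A colony is the spot that may hide many. Any extra cohesion after treatment should depress counts, so the ranking could reflect stickiness as much as death.

Expect both agents to look more lethal than they are, though the size of that bias is unmeasured. Each can make this biofilm resist sonication within four hours, apparently by inducing a lectin that couples cells to existing matrix. Calibrate on the hardest sample as follows.

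1. Sonicate pilots from every group for 4, 8, 12 and 16 cycles, 10 seconds on and 10 off, in an ice-cold cup horn at full amplitude.
2. In at least three fields, divide the area of objects larger than pairs by total cell area.
3. Select the shortest routine that makes this fraction as low in the most resistant group as in controls.
4. Confirm that control viability is unchanged, then apply that routine to every disk.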